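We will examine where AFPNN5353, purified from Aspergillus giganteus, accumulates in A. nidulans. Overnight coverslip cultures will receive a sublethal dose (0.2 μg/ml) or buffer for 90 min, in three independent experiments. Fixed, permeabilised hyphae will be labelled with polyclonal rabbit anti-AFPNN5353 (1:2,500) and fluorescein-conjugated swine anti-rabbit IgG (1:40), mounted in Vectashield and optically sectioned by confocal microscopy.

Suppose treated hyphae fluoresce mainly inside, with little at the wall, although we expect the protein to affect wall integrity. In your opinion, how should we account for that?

I'll start with the amounts. For a protein of about 6 kDa, 0.2 μg/ml is roughly 35 nM, or 20 molecules per cubic micrometre. Bright internal staining above the buffer control therefore suggests accumulation. Fungal endocytosis takes minutes, so 90 minutes allows many rounds of binding and uptake.

Could I be missing a large wall pool? A wall roughly 0.1 μm thick makes up about 13% of a hypha 3 μm wide. Equal amounts in wall and interior would make the wall about seven times more concentrated, still giving a rim after optical blurring. Antibodies also reach the wall first. Washing could remove loosely bound protein, but this lysine-rich molecule should crosslink well with aldehyde fixation, and loss from the wall would not itself create internal signal.

Could fixation move it inside? Cationic proteins can redistribute when membranes are opened, but most of the surface pool would have to escape crosslinking and rebind internally. I think that is less likely than uptake when fixation precedes permeabilisation. Exposure in the cold or with azide would check it, since active uptake should fall sharply.

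I would read the result as internalisation, probably by endocytosis after transient passage through the wall. That is compatible with an effect on wall integrity, because staining shows where the protein accumulates, which need not be where it acts. A small surface pool could trigger wall stress, or internal protein could disturb wall synthesis or its signalling. At this sublethal dose, some may simply be on its way to vacuoles.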